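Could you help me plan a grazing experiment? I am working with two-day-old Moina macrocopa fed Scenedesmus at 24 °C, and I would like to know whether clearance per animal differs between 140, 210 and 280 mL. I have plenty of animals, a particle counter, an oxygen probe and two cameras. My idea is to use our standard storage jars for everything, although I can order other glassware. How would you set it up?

Order the glassware, because its proportions matter most here. Filling one jar higher tends to lower clearance, while widening at fixed depth generally raises it, so neither isolates volume. In relatively tall, narrow water, Moina rest more and swim more slowly, and so probably meet less food.

1. Describe each vessel by r = h/D, its water depth divided by its internal diameter. If you need to compare with an earlier assay, include its ratio.

2. Hold r constant across volumes V using D = (4V/(πr))^(1/3) and h = rD, in millilitres and centimetres. At r = 0.4, your diameters are 7.6, 8.7 and 9.6 cm.

3. Add a series at r = 0.8, with diameters of 6.1, 6.9 and 7.6 cm. Proportional scaling is an untested inference and still changes depth, so the second series is your check.

4. Prepare about six grazed vessels and six grazer-free controls for each geometry. Equalise body size, animals per litre, starting algae and intermittent mixing. Avoid directional light and predator cues, which may override the pattern.

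5. Compute clearance as V × ln(Cc/Cg)/(Nt), where Cc and Cg are final control and grazed cell densities, N is animal number and t is duration. Test volume, ratio and their interaction. An interaction means that the effect of volume depends on shape.

6. If the new vessels will replace your standard jars, first run both side by side at equal volume.

7. Confirm that oxygen and control densities agree across shapes. Agreement helps exclude other explanations, but the animals can still be grazing differently.

8. Film from two perpendicular directions, and calculate average speed as total distance over total time, including rests. Use this only to examine behaviour. Its link with clearance is correlational, so never use a drop in speed to adjust your rates.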